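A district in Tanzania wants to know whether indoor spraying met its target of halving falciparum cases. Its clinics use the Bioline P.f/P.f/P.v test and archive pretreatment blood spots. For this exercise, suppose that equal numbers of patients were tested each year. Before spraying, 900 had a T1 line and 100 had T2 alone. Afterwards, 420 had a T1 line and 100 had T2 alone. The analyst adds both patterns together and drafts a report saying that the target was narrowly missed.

Question 1. Does the analyst's conclusion follow?

Answer. It does not yet follow. Although T2 is sold as falciparum-specific, a solitary T2 appears to be the typical result of P. malariae and P. ovale infection. Those records belong under "malaria positive, species unresolved". They count towards all malaria, but enter the falciparum total only once confirmed. The decline is 53% without them and 48% with them, so the verdict depends on their identity. Until that is known, report both figures.

Question 2. How many of the unresolved cases might really be falciparum?

Answer. Estimate the share as dF / (dF + 0.86M + 0.8O), where F, M and O are the numbers of single-species falciparum, malariae and ovale infections at detectable densities, and d is the fraction of falciparum giving T2 alone. Assuming F = 430, M = 70, O = 40 and d = 0.02 for the second year gives 8.6 / 100.8, or under a tenth. This is only a guide. The coefficients rest on little evidence, particularly for ovale, and results from other laboratories are mixed.

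Question 3. What should the district do before issuing its verdict?

Answer. It should resolve both years' T2-only cases by four-species PCR, or by expert microscopy if slides exist, then add back confirmed falciparum and recalculate. Only PCR-confirmed falciparum should go for deletion testing, and ovale patients should be recalled to consider relapse prevention.

Meanwhile, clinics should log every line, keep taking spots, and treat unresolved cases without delay under national guidelines, covering falciparum. T1 is coded as falciparum regardless of T2, and T3 alone as vivax. Coinfection remains possible, a negative test can miss malariae or ovale, and band darkness cannot settle species.

Finally, the district should verify the cross-reaction by tabulating a sample of all patterns, including negatives, against PCR. It should work out specificity for each non-target species, because good performance against vivax can mask poor performance against malariae, and put its own rates into the formula.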